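When you choose conditions to do one job, what stops them from doing another? Reduce the nitro group of a naltrindole derivative with hydrogen and palladium in hydrochloric acid, and some product can emerge carrying chlorine. The mechanism is unknown, and the acid was only there to dissolve things.

Or join two amino esters through a sulfamide by prolonged heating with base. Single stereoisomers can give a mixture, probably because the base also removes and replaces protons at the stereocentres. In both cases, the product gives a false impression of the starting material.

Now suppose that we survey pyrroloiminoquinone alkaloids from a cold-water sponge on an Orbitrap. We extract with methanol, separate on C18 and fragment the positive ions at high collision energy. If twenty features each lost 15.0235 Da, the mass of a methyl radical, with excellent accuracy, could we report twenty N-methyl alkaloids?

Again we would be judging a starting material by its products, and energy supplied to break one bond is available for other reactions. The collision cell is our flask, and the departing methyl, like the unwanted stereoisomer, may have been made there. Our count could be too high.

On a QToF near 40 eV, methyl-free pyrroloiminoquinones can indeed lose •CH₃ and CH₄, apparently by rearranging their core. Neither loss establishes N-methylation, and accuracy cannot help, since the lost formula is identical. For our Orbitrap this remains a suspicion, which we test by fragmenting methyl-free makaluvamine I beside N-methyl makaluvamine A.

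The chemists can change their reagents, but we still need fragments, so we change the evidence. Identify each compound's class, then require a 14.0157 Da increase in both precursor and core-retaining fragments, or a matching reference spectrum. Call those features putative N-methyl, and leave any supported only by methyl loss unassigned.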